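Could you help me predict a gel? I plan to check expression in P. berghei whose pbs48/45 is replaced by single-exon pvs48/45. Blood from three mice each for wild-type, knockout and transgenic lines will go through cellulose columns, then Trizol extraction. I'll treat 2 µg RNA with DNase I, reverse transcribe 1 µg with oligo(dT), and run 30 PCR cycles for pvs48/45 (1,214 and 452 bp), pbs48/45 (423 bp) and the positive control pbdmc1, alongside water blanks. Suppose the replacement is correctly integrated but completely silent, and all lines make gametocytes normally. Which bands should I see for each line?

RT-PCR gives a band when the sample contains a transcript matching the primers. The cellulose columns remove mouse leukocytes, Trizol recovers RNA from the mixed blood stages, and oligo(dT) primes cDNA from the polyadenylated messages. Because all three lines make gametocytes normally, each sample includes the stage in which p48/45 is ordinarily transcribed. A completely silent gene contributes no cDNA, however correctly it is integrated.

Since pvs48/45 has no intron, genomic DNA would give products of the same size as cDNA, so could carryover make the silent line look positive? Enough intact DNA would have to survive both the Trizol separation, which removes most of it, and DNase I, which typically cuts the amplifiable remainder by orders of magnitude. Two micrograms of RNA is an ordinary load for that digestion, and 30 cycles is moderate amplification, so I wouldn't expect visible bands from carryover. A reaction without reverse transcriptase would identify the source of any unexpected faint band.

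You should see the following in all three mice of each line.

| Sample | pvs48/45, 1,214 bp | pvs48/45, 452 bp | pbs48/45, 423 bp | pbdmc1 |
|---|---|---|---|---|
| Wild type | Absent | Absent | Present | Present |
| Knockout | Absent | Absent | Absent | Present |
| Silent transgenic | Absent | Absent | Absent | Present |
| Water | Absent | Absent | Absent | Absent |

Only the wild type gives the 423 bp product, because the other two lines have lost the native gene. Wild type and knockout have no vivax sequence, and the transgenic carries it without transcribing it. The silent transgenic will therefore look just like the knockout, with pbdmc1 as its only band.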